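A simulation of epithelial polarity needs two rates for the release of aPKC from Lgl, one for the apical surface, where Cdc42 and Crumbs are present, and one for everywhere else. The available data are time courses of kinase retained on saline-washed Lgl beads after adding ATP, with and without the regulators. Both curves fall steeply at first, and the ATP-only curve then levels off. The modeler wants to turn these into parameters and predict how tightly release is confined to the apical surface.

Remeasure both rates after preloading the beads with 10 µM ADP in 10 mM MgCl₂, then adding 100 µM ATP with or without regulators, with no intervening wash.

The reason follows from the sample's history. Catalysis leaves ADP in the kinase, but washing empties some fraction e. Empty kinase admits ATP immediately and leaves with a fast rate constant a. The remainder must first lose ADP and leaves with a slower constant b. Retention is therefore

F(t) = e·exp(−at) + (1 − e)·exp(−bt).

The initial release rate is ea + (1 − e)b. If regulators raise only b, a large e makes both curves start alike. The simulation would inherit excessive basal release and too little apical preference.

Preloading pushes e toward zero, leaving F(t) ≈ exp(−bt). Extend loading until ATP-only release stops declining, then estimate b for each condition at the same ADP-to-ATP ratio. A nearly flat curve supplies only an upper bound.

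Treat these parameters as provisional, because cellular ADP occupancy is unmeasured. Direct ADP dissociation measurements would test the assumed slow step.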